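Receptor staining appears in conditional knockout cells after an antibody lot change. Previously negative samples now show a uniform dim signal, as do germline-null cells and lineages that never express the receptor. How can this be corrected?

The new lot is almost certainly giving background, since germline-null cells also stain. Try these fixes in order:

1. Excess antibody is likeliest, so compare stock concentrations and run six twofold dilutions on wild-type and null cells, alongside the old lot if available. Choose the dilution with the best separation.
2. If background persists, reduce nonspecific binding with Fc block, 2% serum and an extra wash. Spin the antibody at 10,000 g for five minutes to remove aggregates, and gate out dead cells.
3. If no dilution separates them cleanly, suspect free dye or poor conjugation. Send the supplier your plots and request another lot, or change clone.

Set gates using stained null cells, because a fluorescence-minus-one control misses this background, and test future lots before the old one runs out.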